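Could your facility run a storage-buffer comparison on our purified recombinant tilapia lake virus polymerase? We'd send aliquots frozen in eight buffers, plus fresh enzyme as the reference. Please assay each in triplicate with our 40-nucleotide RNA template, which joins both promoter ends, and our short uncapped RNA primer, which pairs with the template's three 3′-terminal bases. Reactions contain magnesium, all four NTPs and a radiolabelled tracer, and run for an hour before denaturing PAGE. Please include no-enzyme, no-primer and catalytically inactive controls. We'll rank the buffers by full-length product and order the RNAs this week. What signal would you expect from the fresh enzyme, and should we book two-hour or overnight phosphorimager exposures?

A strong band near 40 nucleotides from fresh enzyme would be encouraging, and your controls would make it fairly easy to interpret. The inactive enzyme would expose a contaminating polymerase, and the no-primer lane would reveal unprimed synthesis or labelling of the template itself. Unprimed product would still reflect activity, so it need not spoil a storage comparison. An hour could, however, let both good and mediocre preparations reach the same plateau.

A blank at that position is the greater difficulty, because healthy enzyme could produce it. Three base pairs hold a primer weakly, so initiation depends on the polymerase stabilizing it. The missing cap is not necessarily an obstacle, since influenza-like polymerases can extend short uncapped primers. Whether this enzyme accepts this particular primer cannot be worked out from your plan, but has been tested experimentally. With tilapia lake virus polymerase, a primer matching three terminal bases can give some product in a partial nucleotide mix and none detectable once CTP is included, while a primer matching two works with all four NTPs. The enzyme holds the third template base in a separate pocket, and CTP may displace the poorly seated primer, though that explanation is inferred. The evidence is qualitative and limited to one primer pair.

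We would therefore be prepared for no product from your fresh enzyme as the assay stands, whatever the exposure. Please order a version of the primer whose 3′ end pairs with only the last two template bases, keeping the rest unchanged, and plan the buffer comparison around it. Send fresh enzyme first, so that we can compare both primers on one gel with all four NTPs. Book overnight, and we will shorten that to two hours if the two-match product is readily quantifiable on that gel.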